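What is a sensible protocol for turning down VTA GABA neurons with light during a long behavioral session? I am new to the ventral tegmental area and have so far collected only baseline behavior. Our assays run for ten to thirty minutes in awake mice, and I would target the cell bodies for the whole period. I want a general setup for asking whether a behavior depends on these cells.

The decision that matters most is the opsin, and I would choose eNpHR3.0. Many people reach for eArch3.0 because it gives large currents and halorhodopsin has a reputation for inactivating. Yet in these neurons, Arch inhibition can dwindle inside a minute, while halorhodopsin can keep working for thirty. The reason is unknown, and currents measured in other preparations may not predict how an intact circuit responds to prolonged pumping. Fading would push you toward a false negative.

Reports from different labs conflict and direct evidence is slim, so treat the recordings below as part of the protocol.

1. Give Vgat-Cre mice bilateral VTA injections of Cre-dependent AAV5-eNpHR3.0, about 0.5 µL per site, and allow four weeks or more for expression.

2. Begin with about 10 mW of steady 532 or 561 nm light through 200 µm, 0.22 NA fibers. Match power and duration in fluorophore-only animals. Dimmer light heats less, but needs its own persistence check.

3. Find responsive units in an optrode pilot, using one-second pulses with ten-second gaps. Require a firing reduction larger than 95% of those obtained by shuffling lit and unlit bins. Passing does not show that inhibition will last.

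4. Leave the light on for a complete session. Compute remaining activity as 100 × light-on rate / light-off rate, with seconds-long bins through the first minute and minute-scale bins later. Keep behavioral state matched, because stress alters these cells' firing.

5. Run one-sample tests against 100% for every bin, with Bonferroni correction. Confirm that suppression is similarly deep at both ends of the session, as a single average can hide escape.

6. If you test behavior after illumination, record then too, since chloride loading and rebound are possible.

Direct spike recordings are best. Nucleus accumbens power at 2–7 Hz offers supporting evidence during restraint, but does not track this inhibition during familiar exploration. Terminals, other cell types and longer sessions require separate validation.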